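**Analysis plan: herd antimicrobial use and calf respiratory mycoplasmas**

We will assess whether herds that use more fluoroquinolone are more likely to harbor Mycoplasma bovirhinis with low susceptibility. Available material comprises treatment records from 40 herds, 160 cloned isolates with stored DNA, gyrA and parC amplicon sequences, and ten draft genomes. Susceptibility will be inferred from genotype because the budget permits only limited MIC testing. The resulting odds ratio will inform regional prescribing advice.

Outcome classification will be completed before modeling. Existing reads omit parC′, a divergent homolog that often holds an isolate's only Ser80 substitution. Relying on them could misclassify roughly half the low-susceptibility isolates, and uneven carriage among herds could bias the odds ratio either way.

We will locate parC′ by tblastn under genetic code 4, sequencing a high-MIC, wild-type-parC isolate if our genomes lack it. Homolog-specific primers spanning codons 67–87 will be verified on an isolate with both genes. Every isolate will then have gyrA, parC and parC′ assayed separately.

Cases will be defined by a GyrA Ser83 substitution plus a Ser80 substitution in at least one homolog. Noncases must be wild type in all ParC homologs carried. Remaining genotypes will undergo MIC testing, and isolates yielding neither homolog will be retested.

Because support for parC′ is observational and geographically narrow, validation MICs will include parC′-only cases and noncases. We will then regress case status on herd use by logistic regression with a random herd intercept. Conclusions will concern predicted MIC groups rather than treatment failure.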